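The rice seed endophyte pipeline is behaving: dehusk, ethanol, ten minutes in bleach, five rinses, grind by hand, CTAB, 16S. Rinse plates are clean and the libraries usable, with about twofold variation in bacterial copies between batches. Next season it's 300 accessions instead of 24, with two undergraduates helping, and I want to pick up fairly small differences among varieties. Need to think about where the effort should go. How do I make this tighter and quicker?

I'll put the effort into replacing hand grinding and designing the batches. Grinding is the slowest step and probably the most operator dependent, and a twofold batch effect could swamp small varietal differences.

I'll use a bead mill with steel balls, starting with 20 weighed, frozen seeds in reinforced tubes and two or three one-minute runs at 30 Hz. About 50 mg of powder can then go into CTAB and a 96-well magnetic bead cleanup, or a plate kit if starch makes pipetting troublesome. A fixed spike of cells from a bacterium foreign to rice, added before lysis, will let me correct for recovery.

Each accession needs at least three pools, ideally from separate plots, with matched harvest maturity and storage. That means about eleven plates, each with blanks, a mock community and two aliquots of one bulk reference powder. I'll randomise accessions within each replicate and give each student the same steps throughout, so operator never tracks variety. If that's too much, I'll cut accessions before replicates.

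The bleach step works, so it only needs standardising, with a fresh dilution daily at a fixed chlorine concentration and perforated holders so a whole rack gets the same ten minutes. A bench dehusker will save hours, provided I discard cracked grains, which let bleach in. I'll also run qPCR on some final rinses, since plating misses leftover DNA.

Before the season, all three of us will run the same six accessions and reference powder on three days. If the powder varies as much as the whole seeds, the noise is in extraction or qPCR. If it holds steady, I should look at seed sampling, bleaching and grinding, and try larger pools first. Including a hand-ground set will show whether milling raises the host read fraction enough to need PNA blockers, and the pilot variance will tell me how small a difference three replicates can detect.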